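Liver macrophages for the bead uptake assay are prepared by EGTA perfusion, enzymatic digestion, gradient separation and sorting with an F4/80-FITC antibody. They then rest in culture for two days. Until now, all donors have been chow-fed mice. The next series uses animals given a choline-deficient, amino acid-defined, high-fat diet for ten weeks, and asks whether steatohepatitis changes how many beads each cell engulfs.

Add antibiotics to each buffer from the digestion onward. These livers can bring their own bacteria, most likely gut-derived, so a clean record with chow donors is no protection. This advice is borrowed from stellate cell isolation and needs checking for macrophages.

1. Use 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, omitting them only from the EGTA solution. Bacteria released from the tissue then meet the drugs immediately.
2. Maintain antibiotics during the rest period, because the preparation may not be sterile.
3. Expose chow cells equally, since the drugs might influence uptake.
4. Try one donor of each kind first, with a well containing only buffer, and look daily. Bacteria restricted to the diet culture suggest a tissue source, which you can examine by liver 16S qPCR.
5. Replace FITC and any green beads, and run unstained cells. Although fibrotic, these livers yield fragile, droplet-filled cells whose own green fluorescence can mimic a label.
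6. Co-stain sorted cells for CD45, F4/80 and desmin. The autofluorescent cells seem to be stellate cells but also express CD68, so that marker cannot settle their identity.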